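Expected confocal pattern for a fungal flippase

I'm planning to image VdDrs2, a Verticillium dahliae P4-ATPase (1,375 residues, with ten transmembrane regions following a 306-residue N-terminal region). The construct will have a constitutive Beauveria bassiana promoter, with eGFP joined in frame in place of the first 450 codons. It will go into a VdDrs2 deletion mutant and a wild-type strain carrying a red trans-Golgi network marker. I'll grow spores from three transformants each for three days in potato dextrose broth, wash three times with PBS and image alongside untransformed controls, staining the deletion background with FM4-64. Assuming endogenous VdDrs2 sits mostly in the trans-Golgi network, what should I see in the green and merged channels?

I first need to work out what protein this construct makes. The N-terminal region is 306 residues long, but eGFP replaces 450, so the deletion runs 144 residues beyond it. That removes the first transmembrane helix and, given how closely the first two are paired in P4-ATPases, almost certainly the second, along with part of the actuator domain.

Could the remainder still reach the trans-Golgi network? It retains hydrophobic segments that can enter the ER membrane, but Drs2-family proteins need to fold and associate with a Cdc50 partner to leave the ER. Losing two helices and part of a conserved domain is very likely to prevent that. I would expect retention and degradation, and native VdDrs2 in the wild-type background would not supply the missing structure.

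Constitutive expression could also push a membrane protein into the ER or vacuole. That is secondary here, because lowering expression would not repair the truncation.

So I expect green fluorescence mainly in an ER pattern of perinuclear rings and cortical strands, possibly faint, with perhaps some aggregates or diffuse or vacuolar GFP from degradation. In the marker strain, the red puncta should remain largely separate from the green, with little yellow. FM4-64 should likewise show little punctate overlap, although it may eventually outline vacuoles containing green signal, and the deletion phenotype will probably persist. None of this would report where endogenous VdDrs2 lives. I would rebuild the fusion with all 1,375 residues, preferably under the native promoter, and confirm its size by immunoblot and its function by complementation. That version should give green puncta that largely coincide with the red trans-Golgi marker.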